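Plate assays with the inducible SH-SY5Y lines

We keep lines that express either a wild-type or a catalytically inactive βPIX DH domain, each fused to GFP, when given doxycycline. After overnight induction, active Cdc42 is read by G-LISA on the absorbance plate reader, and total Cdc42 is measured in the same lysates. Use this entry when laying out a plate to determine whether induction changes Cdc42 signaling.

1. Include induced GFP-only cells. The inactive fragment is an unsafe baseline because DH domains bind the GEF inhibitor myosin II, and competition may free native GEFs and activate Cdc42.
2. Divide blank-corrected absorbance by total Cdc42, then by the GFP-only ratio. This exposes increases shared by equally expressed fragments.
3. Immunoprecipitate βPIX with an antibody that misses the fragment. A lower myosin IIB/βPIX ratio supports competition for the inhibitor.
4. Repeat these checks for every line, since other groups have had mixed outcomes.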